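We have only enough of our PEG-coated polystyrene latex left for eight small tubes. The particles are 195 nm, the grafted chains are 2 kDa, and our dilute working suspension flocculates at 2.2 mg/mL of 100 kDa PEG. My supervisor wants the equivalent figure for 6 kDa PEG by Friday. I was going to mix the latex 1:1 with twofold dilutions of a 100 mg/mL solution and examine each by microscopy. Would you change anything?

Raise your target to about 90–110 mg/mL before using any latex. That is your 2.2 mg/mL multiplied by 40–50, the approximate penalty for moving to 2–8 kDa PEG on such particles. Your present series ends at 50 mg/mL and could consume the whole sample without a positive result. The usual scaling arguments miss most of this increase, perhaps because short chains work their way into the grafted layer.

Weigh out a fresh 300 mg/mL stock. Use six tubes for final doses of 0, 60, 80, 100, 125 and 150 mg/mL, all at your usual final particle concentration and about 20 °C. Save two tubes to narrow the threshold, or to go higher with a stronger stock. That reserve matters, because the multiplier is a rough guide with little evidence behind it.

Score the tubes by eye for separation and sediment, which should come rapidly. The microscope is unlikely to show the strings you get with long PEG. Afterwards, add buffer to a positive tube and check that the flocs come apart below onset.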